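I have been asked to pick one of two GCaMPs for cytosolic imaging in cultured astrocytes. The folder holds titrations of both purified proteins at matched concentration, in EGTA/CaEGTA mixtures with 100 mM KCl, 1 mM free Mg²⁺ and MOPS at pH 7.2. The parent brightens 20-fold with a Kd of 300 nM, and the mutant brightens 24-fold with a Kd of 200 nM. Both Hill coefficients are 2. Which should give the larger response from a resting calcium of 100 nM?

My first question is whether these numbers describe the proteins under conditions like those in cytosol. They can fail to when the calibration buffer lacks magnesium. Millimolar Mg²⁺ can raise a GCaMP's calcium-free fluorescence severalfold while leaving the saturated signal alone, and one mutation can change the size of that rise. These titrations, though, were run at 1 mM free Mg²⁺ and cytosolic pH. Whatever magnesium does to either protein is already in the fold changes and binding constants, so I can use them as they stand.

I start with the fraction activated at rest, θ = cⁿ/(Kdⁿ + cⁿ), where c is resting calcium and n is the Hill coefficient. At 100 nM, that is 0.10 for the parent and 0.20 for the mutant.

Next I need the largest response available from that starting point. With R as saturated over calcium-free fluorescence, maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. The parent gives 20/2.9 − 1, or about 5.9. The mutant gives 24/5.6 − 1, or about 3.3. Its tighter binding uses up more of its range before the cell does anything, which leaves the parent ahead by roughly 1.8-fold. I trust that ratio more than either absolute value, since responses in cells are often smaller than cuvette figures suggest.

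Then I will look up the raw saturated intensities, because a fold change cannot tell me whether a sensor is bright enough for our camera.

Last, I will express both in astrocytes and image them side by side, applying ATP and then ionomycin. I will watch the ATP responses for flat tops or non-exponential decays, which could mean saturation is distorting the comparison.

The parent is my provisional choice, and I can go on to the cells without repeating the titrations.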